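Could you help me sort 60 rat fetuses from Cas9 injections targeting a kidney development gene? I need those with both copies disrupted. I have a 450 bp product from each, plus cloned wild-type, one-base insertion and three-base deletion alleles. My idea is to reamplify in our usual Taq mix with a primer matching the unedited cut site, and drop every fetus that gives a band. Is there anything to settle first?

Calibrate on your clones first, because small indels can amplify at 1.5 mM MgCl₂ and you would drop true mutants. Try an annealing gradient at 16–30 cycles. Heat alone satisfies some labs but not others, so also titrate MgCl₂ from 0.75 to 1.5 mM, sampling 0.8–1.0 closely, with dNTPs fixed at 200 µM. That narrow window can silence indels through 40–45 cycles yet detect around 1% wild type. Verify this with mixed clones. Choose conditions where wild type amplifies three times running and neither mutant does, then sequence the fetuses that stay blank.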